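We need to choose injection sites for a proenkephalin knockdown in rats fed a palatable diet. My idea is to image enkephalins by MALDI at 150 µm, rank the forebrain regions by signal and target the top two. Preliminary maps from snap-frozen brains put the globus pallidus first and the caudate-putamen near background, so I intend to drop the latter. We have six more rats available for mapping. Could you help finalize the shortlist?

Remap with heat-stabilized brains before ruling out any site. For the remaining rats, begin conductive heating of the whole, unfrozen brain at 95 °C within a minute of decapitation, complete the program, then freeze. Build your shortlist from those images, whose slight tissue distortion is acceptable at 150 µm.

Freezing alone, even when prompt, leaves peptidases capable of digesting enkephalins. That can almost erase the caudate-putamen signal while the pallidum stays visible, so your present ranking partly reflects survival after death. Heat stops the enzymes irreversibly and may restore the very region you meant to discard.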